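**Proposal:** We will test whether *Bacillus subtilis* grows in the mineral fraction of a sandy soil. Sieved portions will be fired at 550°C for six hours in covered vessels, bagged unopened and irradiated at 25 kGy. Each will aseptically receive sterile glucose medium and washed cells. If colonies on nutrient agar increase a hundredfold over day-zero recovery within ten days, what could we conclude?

**Review:** I paused over attributing every colony to the added strain. Treatments that kill nearly everything are easily mistaken for ones that kill everything, and incubation magnifies the difference. Dried field soil can retain viable *Deinococcus* at doses well above yours, so regrowth can masquerade as inoculant growth.

That requires something to be alive in the soil when it reaches the irradiator. Six hours at 550°C burns away organic matter, including cells and spores, and your vessels stay closed afterwards. Radiation tolerance is irrelevant when there are no residents left to exercise it.

Proceed with ordinary plate counts. A hundredfold increase would represent between six and seven net doublings of your strain in this fired, glucose-fed material.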